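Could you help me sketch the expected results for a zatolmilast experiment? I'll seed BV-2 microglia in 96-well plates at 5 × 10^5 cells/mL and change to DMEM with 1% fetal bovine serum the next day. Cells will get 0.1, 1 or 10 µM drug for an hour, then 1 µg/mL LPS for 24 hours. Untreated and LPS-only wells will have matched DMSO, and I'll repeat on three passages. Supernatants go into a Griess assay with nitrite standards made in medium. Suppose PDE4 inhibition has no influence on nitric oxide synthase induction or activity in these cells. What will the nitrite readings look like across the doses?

Let's follow what goes into a well. LPS induces nitric oxide synthase, DMEM supplies arginine, and nitrite accumulates. With the PDE4 route assumed inactive, we need some other effect to bend the curve.

Could the drug damage the cells? With only 1% serum, more of it stays unbound, so 10 µM is the dose to watch. But a clear nitrite drop would require losing a sizeable share of working cells, perhaps a fifth or more, and we have no particular reason to expect that from zatolmilast here. Low serum and DMSO affect the LPS-only wells equally. A viability reading on the remaining cells would help interpret any unexpected dip.

Could something alter the colour reaction? Zatolmilast has no nitro or other nitrite-releasing group, no primary aromatic amine to compete in the Griess reaction, and no appreciable absorbance near 540 nm. Standards made in medium account for phenol red and serum.

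So we sketch untreated wells near baseline, roughly 0 to 3 µM nitrite, and LPS-only wells much higher, roughly 15 to 40 µM depending on passage and volume. The 0.1, 1 and 10 µM bars all sit at about 100% of LPS alone, within ordinary scatter, with no dose trend.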